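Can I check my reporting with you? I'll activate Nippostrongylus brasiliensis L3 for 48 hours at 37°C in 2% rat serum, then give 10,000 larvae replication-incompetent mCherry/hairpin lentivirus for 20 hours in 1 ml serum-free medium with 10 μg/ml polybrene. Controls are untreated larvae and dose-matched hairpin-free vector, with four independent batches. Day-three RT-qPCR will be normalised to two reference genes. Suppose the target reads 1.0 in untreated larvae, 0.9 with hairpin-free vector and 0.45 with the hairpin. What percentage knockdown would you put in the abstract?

Let's put the three numbers on the board: 1.0 for untreated, 0.9 for hairpin-free vector and 0.45 for the hairpin. Against untreated larvae we get a 55% drop, but that includes everything involved in delivery. Against the vector we get 0.45 divided by 0.9, which leaves half the transcript, and that comparison isolates what adding the hairpin does.

Now we should ask whether 20 hours with virus and polybrene in serum-free medium could stress the larvae enough to lower the transcript by itself. It could have some effect, but our vector control receives the same exposure at the same dose, and it has moved by only 10%. For general toxicity to explain the result, the hairpin preparation would have to be far more damaging than its matched control, and would have to halve this target relative to both reference genes. Nothing here points to that. Harm from the exposure would need its own assessment if we went on to claim an effect on development in rats, but we are reporting a transcript level on day three.

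We might also wonder whether all the larvae took up the vector. Probably they did not do so equally, and we can't tell a halving in every larva from stronger silencing in some of them. That limits what we say about individual worms or cells, but it leaves the measured average for the pool unchanged.

So we put 50% in the abstract, with wording such as: "Target mRNA was reduced by 50% relative to dose-matched hairpin-free vector controls at day three (four independent larval batches)." We calculate the hairpin-to-vector comparison within each batch, take the confidence interval on the log or Ct scale, and add it to that sentence. The untreated value goes in the results, where it shows that delivery alone had little effect on the target.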